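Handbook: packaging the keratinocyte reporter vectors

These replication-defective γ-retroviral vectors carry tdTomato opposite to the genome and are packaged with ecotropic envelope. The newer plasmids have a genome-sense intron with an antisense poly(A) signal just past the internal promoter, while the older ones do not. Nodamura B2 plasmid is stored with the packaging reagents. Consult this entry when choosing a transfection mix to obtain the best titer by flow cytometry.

1. Omit B2 for the newer plasmids. Their insert prevents double-stranded RNA, so B2 is unnecessary and can reduce titer.
2. Keep B2 for the older plasmids, whose opposing transcripts still pair.
3. Justify exceptions with at least three paired, DNA-balanced preparations, because the penalty is only lightly documented.
4. If yield stays low, examine splice sites around the packaging signal, which may compete with the insert.
5. If you substitute VSV-G, retest B2, because spliced particles may re-enter producers and restart antisense transcription.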